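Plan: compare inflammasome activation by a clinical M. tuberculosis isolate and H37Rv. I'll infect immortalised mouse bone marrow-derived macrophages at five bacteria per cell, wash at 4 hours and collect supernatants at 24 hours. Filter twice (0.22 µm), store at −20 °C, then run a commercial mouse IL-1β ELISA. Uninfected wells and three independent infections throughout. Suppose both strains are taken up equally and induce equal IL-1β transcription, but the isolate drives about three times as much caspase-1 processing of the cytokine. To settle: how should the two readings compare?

Equal uptake and transcription should give both sets of macrophages a similar supply of pro-IL-1β. Mature cytokine is released after cleavage and accumulates in the medium, so threefold more processing should give roughly threefold more by 24 hours.

Dying cells can also spill uncleaved precursor, which the ELISA may partly recognise. To erase the difference, that signal would have to swamp the mature cytokine or come mainly from H37Rv wells. Neither is likely. Kits raised against mature IL-1β generally detect the precursor much less efficiently, and caspase-1-driven lysis should, if anything, be greater with the isolate. A shared background would only compress the ratio. As a rough illustration, precursor adding a quarter of the H37Rv mature signal to both readings changes 3 to 3.25/1.25, or 2.6. The comparison survives that comfortably.

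Filtration and freezing are the same for both strains, so proportional losses cancel. Uninfected wells should sit near the detection limit. Read the samples within the standard curve, diluting as needed, and calculate the isolate-to-H37Rv ratio within each of the three infections, since absolute concentrations will vary more between days than the ratio will.

Expected result: the clinical isolate gives a clearly higher IL-1β reading, roughly three times that of H37Rv or a little under, reflecting its greater caspase-1 processing.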